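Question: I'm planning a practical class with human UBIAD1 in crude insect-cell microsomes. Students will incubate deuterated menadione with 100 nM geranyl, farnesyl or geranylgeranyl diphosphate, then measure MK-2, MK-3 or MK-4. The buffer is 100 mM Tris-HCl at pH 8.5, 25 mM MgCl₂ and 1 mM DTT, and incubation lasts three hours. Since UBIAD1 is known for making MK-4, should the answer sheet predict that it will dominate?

Best answer: You're predicting from the enzyme's biological role, but measuring three reactions in one artificial mixture. Apparent preference belongs to the enzyme and its surroundings together, and can shift considerably when a component acts unequally on the substrates.

In your mixture, that component is the generous dose of magnesium. I'd expect less MK-4, and more MK-2 and MK-3, than the same microsomes would give without it. I can't tell you which will come first, but students could leave believing that the enzyme is inherently better with short donors than it is.

Although its family generally needs magnesium, microsomal UBIAD1 can use geranylgeranyl diphosphate best with none added, and worse as the concentration climbs. The two shorter donors go the other way, improving up to 30 mM. The explanation is unsettled and labs have had mixed results, so rehearse with the class's actual preparation before writing the sheet.

Try all three donors at 0, 0.1, 1, 10 and 30 mM added MgCl₂, and verify that pH 8.5 suits your microsomes. The fraction of MK-4 lost is 1 − (rate with added magnesium / rate without). If the reversal appears, have students run every donor at both zero and 30 mM, and quote the magnesium with each ranking.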